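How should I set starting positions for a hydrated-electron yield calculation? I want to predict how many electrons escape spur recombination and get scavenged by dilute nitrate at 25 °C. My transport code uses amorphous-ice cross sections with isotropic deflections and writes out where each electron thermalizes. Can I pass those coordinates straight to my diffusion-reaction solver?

Regenerate them first. Isotropic deflection suits those ice values, but they scatter too weakly for liquid, especially under 20 eV. Electrons land too far from their partners, inflating your escape yield, and scaling the table cannot fix all energies.

Switch to liquid-microjet elastic mean free paths (σ_el = 1/(nλ_el), n = 33.4 nm⁻³) and sample the angular distributions that accompany them. Experience elsewhere is mixed, so before running any chemistry, compare with photoinjection distances under 2.5 eV and look for the radiolysis value, about 7–8 nm root-mean-square, at 8–14 eV.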